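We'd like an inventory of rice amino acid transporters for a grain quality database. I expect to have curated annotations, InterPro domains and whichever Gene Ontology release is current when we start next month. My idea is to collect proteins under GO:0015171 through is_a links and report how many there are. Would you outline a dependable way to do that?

Evidence codes vouch for a protein's annotation, but they never test the links that carry it into broader classes. In release 2025-03-16, one bad link makes the Arabidopsis ion channel AtGLR3.3 an amino acid transporter. Whether that link survives in your release, and how much it affects rice, are unsettled.

Start by listing the descendants of GO:0015171 and looking for GO:0004970, which covers channels that glutamate opens to inorganic ions. Read the contributing definitions too, excluding branches where no amino acid crosses.

Then match the same direct annotations twice, with and without GO:0004970 and all its descendants. Avoid propagated downloads, which may have the error built in, and confirm that recognized amino acid permeases stay.

Channels that drop out came through that branch, so leave it excluded. If any stay, exclude it anyway and review the other term admitting them, including its links and their annotations. With no channels in either list, you can skip this exclusion.

Use InterPro to spot unexpected families, read their annotations, and publish the reviewed inventory.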